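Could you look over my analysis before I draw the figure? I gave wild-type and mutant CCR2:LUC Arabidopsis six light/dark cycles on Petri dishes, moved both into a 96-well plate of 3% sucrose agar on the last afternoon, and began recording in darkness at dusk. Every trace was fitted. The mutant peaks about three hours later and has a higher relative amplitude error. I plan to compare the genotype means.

Comparing means is the standard approach, and it misleads when seedlings spend extra light/dark cycles in the wells, which can delay phase and weaken rhythms until some drop out of the fits. Your seedlings had all their cycles on Petri dishes and were recorded from the day of transfer, so that does not apply.

Go ahead as planned. Use the same fitting window for both genotypes, and compare second-peak phase, period and mean relative amplitude error, with confidence intervals. State that every trace was fitted, and report the later, weaker rhythm as the mutant's phenotype.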